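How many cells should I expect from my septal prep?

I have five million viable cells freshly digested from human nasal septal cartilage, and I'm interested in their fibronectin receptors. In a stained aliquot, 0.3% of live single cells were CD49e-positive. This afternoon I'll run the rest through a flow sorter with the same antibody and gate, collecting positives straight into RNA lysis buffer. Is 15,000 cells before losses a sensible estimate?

Yes. Five million times 0.003 is 15,000. Multiply that by your facility's usual recovery, including staining losses. If recovery is 60%, for instance, expect 9,000 cells, so choose a low-input RNA kit.

CD49e staining misleads when people use it to forecast how many septal cells will stick to a fibronectin dish. Roughly half can stick in 20 minutes, well beyond marker frequencies or articular yields. Once grown, that broad fraction has much the same stem cell markers and growth as the unbound cells and the whole digest, with no proven matrix benefit over the latter. Anyone using it should test all three together, because collagen results and the multipotency of unbound cells remain contested.

You are collecting by the same fluorescence gate that gave you the percentage. Adhesion plays no part, so your arithmetic holds. Go ahead with your usual viability dye and fluorescence-minus-one control, and label the sample as CD49e-positive cells. Results with these digests vary between labs, and enzymes may affect detection, so check the gated percentage early in the run.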